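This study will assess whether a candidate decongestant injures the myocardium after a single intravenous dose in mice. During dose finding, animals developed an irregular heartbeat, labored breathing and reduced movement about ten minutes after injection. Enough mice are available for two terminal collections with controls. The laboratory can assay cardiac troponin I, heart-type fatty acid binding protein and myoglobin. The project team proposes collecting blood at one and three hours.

**Timing rationale.** Early collections can mislead when a single dose leaves mice looking well for days. Markers may then rise during the quiet period and return to normal by the onset of illness, despite lasting damage. Such a study needs samples at about 24 and 48 hours, ideally with another at 6–8 hours, because laboratories differ on whether troponin is still raised at two days. Here, cardiac signs appear in ten minutes. That points to a rapid effect, and the proposed schedule will be used.

**Allocation.** Mice will be randomized to drug or vehicle and to collection at one or three hours. Any animal reaching a humane endpoint sooner will be sampled at euthanasia and reported with its actual time.

**Collection.** All groups will receive the same anesthetic and be bled from the vena cava, since cardiac puncture can itself release the markers. Heart tissue will be fixed in formalin, with a portion placed in glutaraldehyde for electron microscopy.

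**Primary analysis.** Troponin I will be compared between drug and vehicle groups at each time. The report will show individual values and the group difference with its confidence interval.

**Supporting analysis.** The other two markers will be examined for agreement with troponin. Both also come from skeletal muscle, so a rise confined to them will not establish cardiac injury.

**Interpretation.** A clear troponin increase will be taken as myocardial injury even if light microscopy is unremarkable, because leakage can occur without visible necrosis. If there is no increase, the conclusion will be that no marker evidence of injury was found at one or three hours.

**Verification.** Experience with marker timing is mixed across laboratories and may not transfer between compounds. The analyst will check whether values are rising or falling between the two collections before this schedule is reused.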